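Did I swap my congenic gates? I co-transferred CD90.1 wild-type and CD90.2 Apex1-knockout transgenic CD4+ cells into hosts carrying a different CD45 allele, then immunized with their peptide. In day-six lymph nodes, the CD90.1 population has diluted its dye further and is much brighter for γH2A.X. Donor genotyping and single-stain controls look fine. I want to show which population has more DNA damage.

γH2A.X appears when kinases respond to breaks and stressed forks, both routine in rapidly dividing T cells. Your gates are therefore probably right, with wild type above knockout. Apex1-deficient cells cycle poorly and leave abasic sites unincised, so they can look quiet while lesions pile up.

To rank damage, sort both populations around day five and quantify abasic sites using an aldehyde-reactive probe. Add annexin V staining on fresh cells. Expect knockouts to exceed wild type on both. Experience varies between labs, so confirm this before labeling your figure.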